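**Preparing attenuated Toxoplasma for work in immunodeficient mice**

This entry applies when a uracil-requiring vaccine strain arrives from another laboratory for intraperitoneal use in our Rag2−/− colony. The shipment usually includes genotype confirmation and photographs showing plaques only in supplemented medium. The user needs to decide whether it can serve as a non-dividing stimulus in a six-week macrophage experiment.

1. Measure the lowest uracil concentration that supports division, alongside an auxotroph our mice tolerate. A strain that makes no plaques without uracil may still multiply on traces and kill immunodeficient animals.
2. Filter fresh tachyzoites and wash twice to prevent carryover. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate cultures zero uracil or twofold steps from 0.25 to 512 µM, because related strains can differ roughly thirtyfold.
4. At 32 hours, count parasites in 50 random vacuoles per culture, which reveals growth too slow for plaques. Across three independent runs, find where the mean first exceeds the zero control and where it plateaus.
5. Choose the more stringent strain if growth starts at low micromolar levels or far below the reference. Rescue by host uracil is likely but unproven, and no safe cutoff is established.
6. Pilot the intended dose for at least four weeks, with wild-type controls and humane endpoints. Count parasites through day 12 to catch late expansion, and reculture with and without uracil to check for reversion.
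7. Measure serum IFN-γ, IL-12 and IL-10, since inflammation may kill even at low burdens.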